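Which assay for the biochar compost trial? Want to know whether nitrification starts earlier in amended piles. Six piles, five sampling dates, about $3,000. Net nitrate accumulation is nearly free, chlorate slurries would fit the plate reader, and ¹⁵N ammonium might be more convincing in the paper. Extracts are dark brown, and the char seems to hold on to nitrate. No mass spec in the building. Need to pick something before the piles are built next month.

I'd use chlorate slurries as the main assay, backed by ammonium and nitrate measurements on the same samples. Your question is when nitrifiers become active, and a short potential assay answers that. Net nitrate alone could mislead, because retention by char and denitrification can both hide the onset.

Start with 5 g of fresh compost in 50 mL of buffer near pH 7.2, containing 1 mM ammonium sulfate and 10 mM sodium chlorate. Shake at 25 °C and measure nitrite at 0, 2, 4 and 6 hours, expressing the slope per gram dry weight. Keep the flasks well aerated so nitrite isn't denitrified. For the brown color, centrifuge, dilute and subtract a blank for each sample made without the NED coupling reagent.

Before building the piles, try this on mature compost with and without char. Check recovery of a nitrite spike over the full six hours, since chlorate blocks nitrite oxidation imperfectly. If recovery falls below about 80%, try a thinner slurry and more chlorate. For nitrate, use repeated or hot KCl extractions, as a single short shake leaves some in the char.

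With three piles per treatment, timing matters most. Pool about ten grabs per pile, and treat the pile as the replicate. Little nitrification happens above roughly 45 °C, so put one date late in the hot phase and four through cooling and curing. Log temperatures, because amended piles may simply cool sooner.

I'd choose ¹⁵N only if the pilot fails or you need actual rates rather than potentials. In that case, send out nitrate pool dilution samples from two dates around the transition. Six piles, two time points and duplicates make 48 analyses, which should fit your budget, though sorption complicates that method too. Otherwise, freeze compost from every date and spend the spare money on amoA qPCR, which gives independent evidence of earlier nitrifier growth.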